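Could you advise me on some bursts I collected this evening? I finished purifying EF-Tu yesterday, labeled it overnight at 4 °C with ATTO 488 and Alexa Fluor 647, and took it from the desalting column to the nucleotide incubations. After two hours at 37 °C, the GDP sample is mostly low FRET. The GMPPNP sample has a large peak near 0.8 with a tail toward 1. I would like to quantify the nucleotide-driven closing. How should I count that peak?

The usual approach is to count the whole high-FRET peak as compact, which can mislead when labeled EF-Tu has been frozen, since thawed samples sometimes gain a false population at 0.9–1. Yours went straight from labeling through the column to incubation, so that concern does not apply. Go ahead and select doubly labeled molecules, fit the open and compact populations, and include the tail, which is expected from a broad peak near 0.8. Report the difference in compact fraction between GMPPNP and GDP, with uncertainty from your normal replicates.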